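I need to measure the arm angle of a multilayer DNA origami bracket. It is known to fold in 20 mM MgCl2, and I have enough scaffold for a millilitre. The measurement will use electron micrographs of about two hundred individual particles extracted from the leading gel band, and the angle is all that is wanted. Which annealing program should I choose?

My habit would be the broad 2.5-day ramp, a heavy treatment of the sort that can overshoot and diminish its own product. Pseudomonads given too much ultraviolet yield fewer mutants, probably through killing. Similarly, origami can fold in 1–4 hours, and the remaining warm time seems mainly to generate multimers. If I wanted a clean bulk preparation, I'd find the folding window by light scattering and chill straight afterwards.

But that loss misleads only if yield or bulk purity enters the answer. Multimers may well form here, and they will stay behind the band I cut. Long and short programs give much the same monomer band, and I need very few particles. I'll use the ordinary long ramp, extract the leading band as planned, and report the mean angle and its spread from two hundred brackets.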